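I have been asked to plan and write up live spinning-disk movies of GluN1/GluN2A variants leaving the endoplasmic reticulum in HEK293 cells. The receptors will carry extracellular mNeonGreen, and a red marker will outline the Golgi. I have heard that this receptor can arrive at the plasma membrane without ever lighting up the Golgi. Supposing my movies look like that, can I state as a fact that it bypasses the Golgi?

The usual approach is to read the route from Golgi overlap, but overlap only reveals cargo that builds up enough to be seen. Bypass is possible. So is a crossing that is too fast, or involves too small a fraction, to register. I therefore cannot state bypass as a fact.

I also need to establish the observation myself. The flat curve applies to rat receptors in fixed HEK293 cells with GM130 as the marker, and laboratories get differing results. I'll measure wild-type intensity inside versus outside the Golgi at 0, 15, 30 and 60 minutes after release, filming GluN1/GluN3A to confirm that my microscope can detect accumulation. Matching dishes will get anti-mNeonGreen staining without permeabilization.

That stain measures delivery whichever explanation is right, so I'll compare variants at 60 minutes by background-subtracted surface signal over native mNeonGreen, relative to wild type.

Should the pattern hold, I'll write that receptors reached the surface without detectable Golgi accumulation, and mention bypass only as a possibility.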